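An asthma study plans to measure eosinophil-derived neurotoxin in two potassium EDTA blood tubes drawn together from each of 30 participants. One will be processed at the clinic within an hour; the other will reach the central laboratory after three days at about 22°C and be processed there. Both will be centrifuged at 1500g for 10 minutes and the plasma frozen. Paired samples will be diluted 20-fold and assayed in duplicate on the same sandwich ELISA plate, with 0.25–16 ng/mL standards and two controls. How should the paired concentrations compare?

I'll start with where the EDN is when the blood is drawn. A little is in plasma, roughly tens of ng/mL, but most is inside eosinophil granules. At roughly 3 pg per cell and 300 cells per microlitre, the cells hold about 900 ng per mL of blood. Releasing just a few percent could double the plasma concentration.

In the clinic tube, that store goes into the pellet within an hour and is discarded. In the shipped tube, it sits in contact with plasma for three days. EDTA suppresses clotting and calcium-dependent degranulation, but it doesn't keep cells intact. As granulocytes age and die at 22°C, I expect leakage well beyond a few percent to be plausible, and centrifugation cannot remove EDN once it is dissolved.

Could losses offset this? EDN is a sturdy, disulfide-bonded ribonuclease, and plasma proteins compete for the tube wall, so degradation and adsorption should be small by comparison. Freezing, dilution and a shared plate then treat both samples alike. The ELISA cannot distinguish circulating EDN from leaked EDN, and its controls will pass either way.

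I therefore expect the three-day samples to read substantially higher, plausibly severalfold, with the excess varying with eosinophil count and fragility. Some may exceed the effective upper limit of 320 ng/mL and need further dilution. No single correction factor is likely to rescue them. To measure circulating EDN, I would separate the plasma at the clinic within the hour and ship it frozen.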